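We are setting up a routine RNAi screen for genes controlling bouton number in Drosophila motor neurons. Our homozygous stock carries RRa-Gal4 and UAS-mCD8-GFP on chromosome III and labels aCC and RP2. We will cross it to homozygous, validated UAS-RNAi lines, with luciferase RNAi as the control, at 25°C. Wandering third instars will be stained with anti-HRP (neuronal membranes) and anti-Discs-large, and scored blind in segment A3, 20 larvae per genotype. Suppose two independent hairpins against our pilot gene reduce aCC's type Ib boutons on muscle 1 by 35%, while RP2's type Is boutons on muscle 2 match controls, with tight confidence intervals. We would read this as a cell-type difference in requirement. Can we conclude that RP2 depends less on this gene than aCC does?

Two independent hairpins make an off-target explanation unlikely, and luciferase RNAi controls for engaging the RNAi machinery. Blind scoring in one segment limits bias, Discs-large helps distinguish Ib from Is boutons, and tight intervals would rule out a large hidden change on muscle 2. The aCC effect would therefore be convincing.

The comparison between cells also requires that RP2 lose as much gene product as aCC. Validating a hairpin shows that it can work, but its effect in each neuron depends on how much Gal4 that neuron makes, and when. Your labelling describes the homozygous stock, whereas the larvae you score will carry only one copy of the driver. RRa uses an even-skipped regulatory fragment, and its expression need not be equally strong or persistent in both cells through larval growth. At one copy, it could be weak or patchy in RP2.

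Would your scoring reveal that? Anti-HRP and Discs-large show terminals whether or not the neuron expresses Gal4, so an RP2 with little knockdown would be counted as an unaffected one. Both hairpins share the driver and would reproduce the same artefact. Checking GFP would help, but stable membrane GFP can outlast driver activity and does not measure target depletion. Unequal knockdown could thus produce exactly your result even if both neurons need the gene equally.

So you could conclude that this knockdown reduces aCC boutons, but not yet that RP2 depends less on the gene. Run the screen with two additions. Score only terminals confirmed as GFP-positive in the actual progeny, and before claiming a cell-type difference for any hit, measure target depletion in identified aCC and RP2 cell bodies against controls, preferably at the protein level. Your reading becomes justified if RP2 is depleted at least as thoroughly and still keeps its boutons.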